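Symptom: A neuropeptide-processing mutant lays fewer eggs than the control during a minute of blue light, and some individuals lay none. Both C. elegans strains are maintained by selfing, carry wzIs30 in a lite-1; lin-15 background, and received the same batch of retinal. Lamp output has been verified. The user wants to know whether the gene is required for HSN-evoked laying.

Remedy: Retest with a single copy of wzIs30. Some homozygotes develop faulty HSNs, which can imitate a signaling defect, and the control will not offset this if the mutant is more vulnerable. For each genotype, freshly cross transgene-homozygous males to otherwise identical hermaphrodites without the transgene, and assay their YFP-positive daughters. Examine HSN cell bodies, processes and vulval synapses in every group, because nobody has quantified how often the damage occurs. Interpret a remaining deficit as impaired signaling only if those neurons look normal.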